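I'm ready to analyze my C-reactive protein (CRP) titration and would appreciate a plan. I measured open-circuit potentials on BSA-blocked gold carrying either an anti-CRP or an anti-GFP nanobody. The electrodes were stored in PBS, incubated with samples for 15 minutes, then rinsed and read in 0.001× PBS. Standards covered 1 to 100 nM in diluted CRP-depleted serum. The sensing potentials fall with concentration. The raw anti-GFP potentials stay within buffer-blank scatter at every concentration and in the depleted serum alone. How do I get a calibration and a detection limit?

The usual approach is to subtract the control's shift from the sensor's, and its weakness is that any response peculiar to the control ends up in the answer. That happens when proteins change a BSA-blocked control's potential despite rinsing away, which buffer blanks cannot reveal. Your controls, however, have already met the serum matrix and the whole CRP range without moving. The problem is absent, so subtract as usual. You have no reason to add the overnight lysozyme conditioning used for controls that fail this challenge.

1. Calculate each electrode's shift as ΔE = E(after sample) − E(baseline), using the readings taken in 0.001× PBS.
2. Plot the sensing and control shifts separately. Keep this figure in your report, because it shows that the concentration dependence belongs to the anti-CRP surface.
3. Calculate the net response for each pair as ΔE(anti-CRP) − ΔE(anti-GFP).
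4. Summarize each concentration across independently prepared pairs. Repeated readings of one pair do not count as independent replicates.
5. Fit net response against concentration, using a saturation curve if the data level off, and inspect the residuals.
6. Set the threshold at the mean shift of the protein-exposed controls minus three standard deviations, since binding lowers your potential. Estimate the detection limit from where the fitted sensing shift crosses it, and confirm that with replicate standards near that concentration.
7. Complete the routine specificity check by exposing anti-CRP electrodes to depleted serum alone and to unrelated proteins.
8. Measure unknowns with the same serum dilution, timing and rinses, and interpolate only within the calibrated range.

Keep your present blocking and PBS storage. Revisit the control's behavior if you change the nanobody, surface chemistry or sample matrix.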